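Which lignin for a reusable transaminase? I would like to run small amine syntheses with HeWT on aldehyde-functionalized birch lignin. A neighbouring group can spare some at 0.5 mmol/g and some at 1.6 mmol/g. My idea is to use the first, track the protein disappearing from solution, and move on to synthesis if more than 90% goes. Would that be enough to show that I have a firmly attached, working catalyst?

No. Lignin adsorbs HeWT even with its aldehydes quenched, so uptake does not prove covalent attachment, and it does not measure activity. To see that background, add enzyme to a portion already reduced with borohydride.

Don't assume the sparse lot is gentler, either. With lysine dehydrogenase on this kind of lignin, sparse aldehydes give far less activity than dense ones despite almost complete binding to both. Whether HeWT shares that density effect is unsettled, so bind equal loads to both lots and assay the washed solids. Expect the dense lot to be the better bet, but keep whichever is more active.

Coating with polyethyleneimine (PEI) does improve HeWT's recovered activity, and it holds the enzyme reversibly. Incubate 0.5 g of your chosen lignin with 5 mL branched 60 kDa PEI (10 mg/mL in 100 mM bicarbonate, pH 10) for 16 h. Filter, reduce with 5 mL sodium borohydride (1 mg/mL) for 1 h, and wash. Bind 5 mL enzyme (0.5 mg/mL in 10 mM phosphate, pH 8) for 1 h at 25 °C, then dose your syntheses by that solid's measured activity.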